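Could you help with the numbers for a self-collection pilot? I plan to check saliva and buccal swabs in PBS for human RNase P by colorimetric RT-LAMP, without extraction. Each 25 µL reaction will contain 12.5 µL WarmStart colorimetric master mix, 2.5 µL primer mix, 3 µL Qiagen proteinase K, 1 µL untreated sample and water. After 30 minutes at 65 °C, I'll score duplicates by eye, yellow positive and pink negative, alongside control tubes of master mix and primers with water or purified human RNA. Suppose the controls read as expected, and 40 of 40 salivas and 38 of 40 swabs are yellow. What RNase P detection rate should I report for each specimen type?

Yellow means only that the pH has fallen, so the question is whether amplification caused it. This master mix is very weakly buffered, and your proteinase K stock makes up 12% of the reaction. Its storage buffer and the protein itself could shift the colour without any DNA being made, as could acidic saliva. Your controls contain no proteinase K, so they would read correctly either way.

There is also good reason to doubt that these tubes can amplify. At the usual 20 mg/mL stock concentration, you would have about 2.4 mg/mL of protease, which is active at 65 °C and should rapidly digest the polymerase and reverse transcriptase. Nearly universal yellow is therefore more likely to be a direct pH effect. Two swabs failing to turn yellow would not rule that out, since specimens differ in pH and buffering.

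Digest the specimens separately, inactivate the protease at 95 °C for about 10 minutes, and then add 1 µL to the reaction. Take water and purified RNA through the same treatment, check that every tube is pink before incubation, and include specimen reactions without primers. Running your original recipe with water as the sample would show whether the protease alone turns it yellow.

You should not report a detection rate from this design. The 100% and 95% figures would count only yellow tubes, and both specimen types would need retesting.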